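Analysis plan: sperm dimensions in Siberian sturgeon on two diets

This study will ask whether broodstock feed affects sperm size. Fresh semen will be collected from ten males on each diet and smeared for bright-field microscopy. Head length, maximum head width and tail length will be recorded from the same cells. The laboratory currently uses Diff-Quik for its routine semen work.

We will substitute Spermac, because in Russian sturgeon Diff-Quik swells heads despite fixation, plain eosin also swells them, and shortening exposure sacrifices visibility. Uniform processing would not remove that bias. Smears will receive kit fixative for 5 minutes, air-drying at 37 °C for 15 minutes, and solutions A, B and C for 1 minute each, with tap-water washes after each. About 30 cells per male will be measured on dried slides at 1000×. As the supporting evidence is limited and concerns another species, we will first check stained heads against unstained cells and confirm that tail tips show.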